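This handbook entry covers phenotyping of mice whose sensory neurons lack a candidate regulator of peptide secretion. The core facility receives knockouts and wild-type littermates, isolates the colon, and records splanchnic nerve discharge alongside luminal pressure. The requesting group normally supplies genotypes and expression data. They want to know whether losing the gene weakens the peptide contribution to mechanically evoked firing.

1. Reserve the routine 100-second, 80 mmHg ramp for checking basic mechanosensitivity. It lacks a detectable substance P component, so a secretion mutant may look normal.
2. Add atropine and nifedipine at 10 µM each, because contractions complicate the recording.
3. Deliver two ramps to 40 mmHg at 1 mL/h. These provide a stable reference that should release little peptide.
4. Divide each genotype between vehicle and 10 µM aprepitant, and maintain exposure. The difference estimates the NK1 contribution.
5. Distend once to 120 mmHg at the same rate, aiming for ten minutes. This is the essential step, because sustained high pressure makes about a third of normal firing peptide dependent.
6. Calculate 100 × (firing − resting firing) / (second reference ramp's peak increase) to correct for differences in recording yield. Compare curve areas, expecting a smaller aprepitant effect if secretion is impaired.
7. Check that compliance and reference responses are similar across genotypes, since differences would confound the comparison.
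8. Require inhibition by aprepitant in wild types before reporting. Support for this protocol is narrow and comes from drugs rather than mutants.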